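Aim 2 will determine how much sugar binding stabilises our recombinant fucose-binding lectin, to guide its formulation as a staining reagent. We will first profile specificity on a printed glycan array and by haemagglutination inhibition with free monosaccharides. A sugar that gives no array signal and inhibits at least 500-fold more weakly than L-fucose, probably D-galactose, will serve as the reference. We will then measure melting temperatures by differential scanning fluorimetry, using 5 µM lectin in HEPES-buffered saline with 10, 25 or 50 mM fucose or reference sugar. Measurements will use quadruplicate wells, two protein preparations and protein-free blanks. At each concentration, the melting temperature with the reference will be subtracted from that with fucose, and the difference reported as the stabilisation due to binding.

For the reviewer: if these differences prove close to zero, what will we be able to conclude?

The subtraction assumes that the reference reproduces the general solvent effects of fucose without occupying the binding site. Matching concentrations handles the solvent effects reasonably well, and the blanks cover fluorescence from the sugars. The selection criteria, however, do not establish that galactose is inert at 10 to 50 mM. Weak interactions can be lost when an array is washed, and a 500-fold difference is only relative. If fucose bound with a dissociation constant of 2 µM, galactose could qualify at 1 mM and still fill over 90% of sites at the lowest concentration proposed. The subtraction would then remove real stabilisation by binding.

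That example assumes a single class of site, and I should ask whether the screens would reveal a second. Array sugars are normally linked through the anomeric position, so a pocket that needs that position free gives no signal. Free sugar could enter such a pocket during the inhibition assay, but it would go unnoticed while the fucose sites continued to agglutinate the cells. The two negatives therefore share a blind spot. Galactose could bind a separate site as tightly as fucose binds its own, and the melting experiment, which uses free sugar and responds to binding anywhere on the folded protein, would register both.

A difference near zero could then conceal substantial stabilisation by each sugar, so it would not justify concluding that binding offers no protection.

I recommend that the aim proceed once the reference has been chosen by direct measurement in solution. The applicants should titrate fucose, galactose and a few other candidates by isothermal calorimetry, and select one that shows negligible binding across the working range. The melts should also include lectin without sugar.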